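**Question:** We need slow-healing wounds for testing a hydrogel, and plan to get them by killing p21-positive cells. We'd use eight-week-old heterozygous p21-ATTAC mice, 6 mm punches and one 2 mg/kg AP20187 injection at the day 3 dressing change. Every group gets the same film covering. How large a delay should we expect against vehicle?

**Best answer:** The film might seem a confounder, but all groups wear it.

Your model does rest on one treatment disabling an entire population, and effects shrink when some members carry on unaffected. In a well of transfected mast cells, those that missed the plasmid still secrete, masking what the introduced gene does. Your equivalents are cells that outlive the injection or contribute before it. You may get no delay, leaving the gel nothing to rescue.

That dose can be enough in homozygotes and ineffective in heterozygotes, probably because caspase levels are too low. The cells also act early, making p21 from stored message within roughly 1.5–3 hours. Not every lab sees the same thing, so pilot it first. Breed homozygotes, inject just before wounding, confirm loss of dermal p21 staining at 24 hours, and look for larger wounds on days 1–3.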